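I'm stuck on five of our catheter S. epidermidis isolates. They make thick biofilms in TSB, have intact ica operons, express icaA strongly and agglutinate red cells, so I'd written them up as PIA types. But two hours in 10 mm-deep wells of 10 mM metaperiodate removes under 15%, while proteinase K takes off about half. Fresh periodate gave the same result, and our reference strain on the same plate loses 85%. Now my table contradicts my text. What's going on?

Most likely they make PIA within a mixed matrix, alongside proteins such as Aap or Embp. Periodate can leave PIA-dependent S. epidermidis biofilms intact even when the reference strips, probably because it opens sugar rings without cutting the backbone. This varies between labs, and some never see it, so check your isolates directly.

- Compare dispersin B, which cleaves PIA (20 µg/ml, 30 minutes, 30°C), with proteinase K, alone and sequentially, washing between. Include buffer controls. Removal by dispersin B supports PIA dependence regardless of periodate, while sensitivity to both enzymes supports a mixed matrix. If much remains, try DNase I.
- Alternatively, 10 mM is insufficient for such thick films. Try 40 mM periodate overnight in the dark, with buffer controls. Stripping would suggest underdosing, but resistance wouldn't exclude PIA dependence.
- If still unclear, use an anti-PNAG dot blot, since icaA expression doesn't prove polymer production.

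For now, keep the table and write "ica-positive, icaA-expressing isolates with periodate-resistant, partly proteinase K-sensitive biofilms; PIA dependence undetermined".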